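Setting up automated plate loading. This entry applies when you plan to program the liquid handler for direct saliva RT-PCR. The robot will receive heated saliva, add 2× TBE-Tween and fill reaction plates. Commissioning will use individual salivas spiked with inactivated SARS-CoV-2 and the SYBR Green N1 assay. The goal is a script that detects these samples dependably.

1. Add an equal volume of buffer and complete all mixing now, so the sample needs no later agitation.
2. Pause for at least five minutes at room temperature with the shaker off. This lets the sediment fall.
3. Disable mixing before aspiration. This is the crucial setting, because that ordinary way of evening out a sample raises Ct in spiked saliva and converts some positives to negatives.
4. Aspirate 5 µL from the upper liquid and dispense into 15 µL of master mix. Repeat the pause if the source plate's sediment is disturbed, so that none is carried over.
5. Check the effect on this instrument, since labs' results disagree. Split several prepared, spiked salivas and load replicates onto one plate, both settled and freshly mixed. Consistently delayed or lost signals with mixing, in any of the salivas, mean the assay is affected.
6. Report negatives as "not detected", because settling does not eliminate misses and infection remains possible.

Save the production script with the pause on and source mixing before aspiration off.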